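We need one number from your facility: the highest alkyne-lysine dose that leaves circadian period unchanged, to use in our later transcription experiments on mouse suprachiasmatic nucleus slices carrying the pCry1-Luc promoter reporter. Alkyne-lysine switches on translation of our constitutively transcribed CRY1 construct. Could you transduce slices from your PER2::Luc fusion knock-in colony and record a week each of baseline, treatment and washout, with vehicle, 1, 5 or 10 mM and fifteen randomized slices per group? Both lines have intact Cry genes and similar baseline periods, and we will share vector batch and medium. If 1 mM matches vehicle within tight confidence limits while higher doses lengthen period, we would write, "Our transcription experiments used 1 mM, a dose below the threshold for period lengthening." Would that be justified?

Your sentence needs 1 mM to leave period unchanged in our slices, and your slices to be no more sensitive than ours. The design handles the first point well. Fifteen randomized slices per group, individual baselines and tight confidence limits can exclude a meaningful shift, while lengthening at higher doses would show that the treatment is active. Sharing vector and medium also removes the obvious differences in delivery.

The second point rests on treating both reporters as passive readouts. Yours makes free luciferase from a Cry1 promoter and leaves the clock proteins unaltered. Ours replaces native PER2 with a PER2–luciferase fusion. PER2 binds CRY1 directly, and the two influence each other's stability and nuclear entry, so our line carries a modified partner of the very protein you are titrating. Any difference in the fusion's abundance, turnover or binding could change how much extra CRY1 the clock tolerates.

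Intact Cry genes do not settle that, since the difference lies in PER2. Similar baseline periods do not either, because two clocks can run at the same speed yet respond differently to added repressor. The thresholds may turn out to match, but nothing here establishes it. Nor is there a known safety margin, as ours could lie just above 1 mM and yours just below.

The proposed result would therefore support 1 mM in PER2::Luc slices, but would not justify your sentence about pCry1-Luc slices. Your reporter already gives a period readout, so please send us your line and we will run the same design in it. If the result holds there, you can write, "We used 1 mM, the highest tested dose that did not detectably alter period in pCry1-Luc slices," and give the confidence interval.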